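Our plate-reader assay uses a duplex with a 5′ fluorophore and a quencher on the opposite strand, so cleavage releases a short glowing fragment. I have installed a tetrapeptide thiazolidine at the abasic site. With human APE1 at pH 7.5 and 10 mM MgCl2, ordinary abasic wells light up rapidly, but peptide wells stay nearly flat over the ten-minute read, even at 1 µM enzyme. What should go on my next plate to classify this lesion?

Make magnesium the main variable. Your present buffer suits ordinary abasic sites but almost shuts down thiazolidine incision, whatever the detector or enzyme dose.

Keep half the plate as it is. Fill the other half with 30 mM HEPES-NaOH pH 6.8 containing 0.1 mM MgCl2, and correct for EDTA arriving with the oligonucleotides. Give both halves 50 mM NaCl, 5 mM DTT and 0.2 mg/ml BSA.

Use freshly annealed probe, span 0.1 to 600 nM APE1, and read at 30°C for at least 40 minutes. Expect a gradual rise whose rate levels off around 20 nM enzyme. That estimate comes from one sequence context, so locate your own plateau and lengthen the read from there.

Include wells without enzyme, with 10 mM EDTA replacing magnesium, with plain abasic probe and with undamaged probe. Calibrate each buffer separately, because pH can alter dye brightness.

Fluorescence cannot distinguish adduct incision from cutting after peptide loss, or from exonuclease activity. Run a 3′-labelled version on 20% urea-PAGE, and score a substrate if adduct loss exceeds controls and a slower, peptide-carrying fragment appears.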